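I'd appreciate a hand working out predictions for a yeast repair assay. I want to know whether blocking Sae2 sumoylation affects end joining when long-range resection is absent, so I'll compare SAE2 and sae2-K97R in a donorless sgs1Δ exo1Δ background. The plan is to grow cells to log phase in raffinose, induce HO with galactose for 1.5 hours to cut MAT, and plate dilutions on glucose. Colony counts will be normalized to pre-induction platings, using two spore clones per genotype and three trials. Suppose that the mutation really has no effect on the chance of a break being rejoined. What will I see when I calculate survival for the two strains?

With a 1.5-hour HO pulse, colonies come from both rejoined cells and cells that were never cut. Survival is therefore roughly u + (1 − u)p, where u is the uncut fraction and p is the chance of rejoining.

Unequal cutting could separate the strains, but that would require K97R to alter galactose induction or HO cleavage. Sae2 acts after the break is made, and your strains share the same background, raffinose pregrowth and induction, so u should be essentially the same in both.

With p also unchanged, you will see matching survival, giving a mutant-to-SAE2 ratio near 1, within the scatter among spore clones and trials.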